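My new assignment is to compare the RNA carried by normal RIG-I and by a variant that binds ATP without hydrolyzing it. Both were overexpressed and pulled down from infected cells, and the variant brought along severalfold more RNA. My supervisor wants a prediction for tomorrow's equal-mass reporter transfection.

I will put the variant's predicted signal near background, with wild type clearly above it. Dividing wild-type activity by the yield ratio would be too generous, because it treats host RNA as extra cargo on top of an unchanged viral load. A sensor unable to release host duplexes apparently fills up with them and largely misses viral RNA.

I will include an irrelevant-protein pulldown and titrate wild-type RNA to bound the loss. Since the competition is inferred, I will also quantify viral RNA before and after capture.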